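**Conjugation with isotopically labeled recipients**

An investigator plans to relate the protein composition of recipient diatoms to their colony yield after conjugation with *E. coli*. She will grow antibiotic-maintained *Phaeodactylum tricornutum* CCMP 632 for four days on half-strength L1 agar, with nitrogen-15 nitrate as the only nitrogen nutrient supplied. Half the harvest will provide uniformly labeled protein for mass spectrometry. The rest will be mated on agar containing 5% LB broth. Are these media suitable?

They are. The choice of growth medium deserves attention when the aim is to collect as many clones as possible. In CCMP 632 whose bacteria are restrained by antibiotics, including 5% LB during the four days before mating gives over double the harvest and over double the colonies per cell. Omitting it from a routine transfer wastes most of the available clones.

Here, however, the nitrogen must come from labeled nitrate. LB contains tryptone and yeast extract, both rich in unlabeled nitrogen. Adding it would break that requirement regardless of how it improves colony yield. Supplementing only the cells destined for mating would also defeat the purpose, since the protein sample would no longer represent the recipients.

The LB in the mating plates does no harm, because the protein sample is removed beforehand. The investigator should grow the cells on the plain labeled medium, divide the harvest, and mate as planned, allowing two days of recovery before selection.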